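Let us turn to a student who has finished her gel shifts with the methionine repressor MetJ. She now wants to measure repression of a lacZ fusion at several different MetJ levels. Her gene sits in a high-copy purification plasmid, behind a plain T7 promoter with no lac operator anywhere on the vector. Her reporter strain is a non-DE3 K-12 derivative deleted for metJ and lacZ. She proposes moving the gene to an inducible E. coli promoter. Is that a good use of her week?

A quick verdict of "just add a little IPTG" would promise her control that this plasmid cannot provide. You may remember that purification vectors sometimes give useful, adjustable expression without T7 polymerase. That applies to high-copy T7lac plasmids, where LacI sits on an operator ahead of the gene and IPTG releases it. With one of those, I would tell her to blot a low-dose series before ordering primers.

But her vector has no lac operator. Host polymerase might produce some background MetJ, yet IPTG has no repression to relieve there. She needs several protein levels, and a fixed leak gives her only one.

So yes, she should subclone. She puts metJ under a regulated promoter that the host recognizes, preferably at low copy number, and verifies the insert. She then grows an inducer series, harvests at a common density, and measures both MetJ by immunoblot and β-galactosidase activity. Empty-vector cultures receive the same doses. Plotting repression against measured protein then answers her question.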